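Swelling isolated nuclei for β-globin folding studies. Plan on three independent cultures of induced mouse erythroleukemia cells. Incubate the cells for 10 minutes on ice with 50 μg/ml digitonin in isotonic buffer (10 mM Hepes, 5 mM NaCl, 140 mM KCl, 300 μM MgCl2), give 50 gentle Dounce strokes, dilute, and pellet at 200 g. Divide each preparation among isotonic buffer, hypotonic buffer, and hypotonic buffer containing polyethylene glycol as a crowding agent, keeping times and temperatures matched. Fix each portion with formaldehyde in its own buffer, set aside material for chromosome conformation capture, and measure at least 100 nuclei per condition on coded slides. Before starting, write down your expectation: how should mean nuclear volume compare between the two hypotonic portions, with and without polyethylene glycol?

Isolated nuclei swell in low salt mainly because reduced charge screening lets chromatin expand. Polyethylene glycol of crowding size is partly excluded from the nucleus and its chromatin, so it opposes that expansion through osmotic pressure and depletion attraction.

Digitonin and Dounce shear might damage the envelope and admit polymer. However, digitonin at this dose preferentially attacks the cholesterol-rich plasma membrane, all portions share the same preparation, and crowding compacts chromatin even without a sealed envelope. Damage is unlikely to abolish the response.

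Formaldehyde adds considerable nominal osmolarity and can cause shrinkage, but it and any methanol stabiliser enter nuclei rapidly and sustain little gradient. The polymer's few hydroxyl ends consume little fixative, and fixing in each buffer maintains crowding until the structure is crosslinked.

Mounting could flatten the softer swollen nuclei and inflate volumes inferred from area. This would exaggerate the difference without reversing it, and spacers with optical sections avoid it.

Mean nuclear volume should be clearly smaller with polyethylene glycol than in hypotonic buffer alone. Whether it approaches or falls below the isotonic value depends on the polymer's size and concentration.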